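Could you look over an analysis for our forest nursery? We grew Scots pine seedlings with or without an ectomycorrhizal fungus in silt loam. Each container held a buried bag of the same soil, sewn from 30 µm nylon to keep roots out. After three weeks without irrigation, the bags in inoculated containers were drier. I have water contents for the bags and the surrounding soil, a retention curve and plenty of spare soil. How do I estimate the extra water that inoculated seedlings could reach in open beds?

First find out how much water the bag itself holds back. Drying soil can lose contact with nylon, so hyphae may merely reconnect a supply that would never be cut off in a bed.

Pack replicate fungus-free cores, 5 cm tall, at your container density, laying nylon across the middle of half of them. Saturate them and fit tensiometers 1.25 cm above and below the middle. Let the tops evaporate, logging potentials and weighing twice daily. A wider potential difference with nylon at similar water loss reveals a barrier.

Convert each container's surrounding water content to potential. Find that value in the upper sensor records, read the lower values for both core types, and convert those back to water contents. Flag anything beyond the sensors' range, and allow for replicate scatter and differing distances and drying rates.

Control bags should match the nylon prediction. Inoculated bags suggest extra access only if they are drier than the nylon-free prediction.

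Evidence for this effect is narrow and may not extend to your system. If nylon changes nothing across your drying range, skip the correction.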